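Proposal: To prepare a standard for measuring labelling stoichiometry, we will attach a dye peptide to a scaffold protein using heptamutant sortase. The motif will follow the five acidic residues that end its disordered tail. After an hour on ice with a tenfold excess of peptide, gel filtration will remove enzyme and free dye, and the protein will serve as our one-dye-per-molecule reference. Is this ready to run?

Review: Leftover dye is the familiar hazard with such standards, and your gel filtration deals with it. However, the plan presumes complete reaction at a site chosen only for being exposed. Adjacent residues can make even an exposed site a poor substrate.

Here the acidic run precedes the motif directly, which can make sortase ligation slow and incomplete. Unlabelled protein will elute with the product, so the standard will be too dim per mole, and samples compared with it will seem more heavily labelled than they are.

Please insert one glycine before the motif and work at room temperature. With a 200-fold excess of triglycine, that gives over 90% within four hours. If extra residues are acceptable, a ten-residue glycine-serine spacer gives completion within 30 minutes. Your tenfold excess may do less well, so pilot it with half-hourly samples for four hours, and assign the standard the labelled fraction that you measure by intact mass.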